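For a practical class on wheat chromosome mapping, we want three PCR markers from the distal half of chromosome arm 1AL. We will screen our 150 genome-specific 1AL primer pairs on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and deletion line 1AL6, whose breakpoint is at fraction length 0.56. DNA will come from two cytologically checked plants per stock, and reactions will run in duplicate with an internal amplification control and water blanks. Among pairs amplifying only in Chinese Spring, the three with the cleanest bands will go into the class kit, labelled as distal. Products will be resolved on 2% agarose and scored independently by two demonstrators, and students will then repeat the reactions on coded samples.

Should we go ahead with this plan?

The four stocks support the intended inference. Failure in nullisomic 1A-tetrasomic 1D places a target on 1A, failure in ditelosomic 1AS places it on the missing long arm, and failure in 1AL6 places it in the segment that line has lost. Because the breakpoint is at 0.56, that segment lies wholly within the distal half. Markers between 0.50 and 0.56 will be passed over, which hardly matters when only three are needed from 150.

It is worth considering whether the missing segment really is gone. Had part of it moved to another chromosome, its markers would still amplify in 1AL6 and be rejected, costing candidates without mislabelling any. The same is true of primers that also amplify copies on 1B or 1D. A second deletion on another chromosome in 1AL6 would not explain absence in both of the other stocks. A small hidden deletion in the retained part of 1AL could make a proximal marker look distal, and cytology might miss it, but nothing here suggests one. That seems too remote a risk to justify more stocks for a teaching kit.

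At the bench, degraded or inhibited DNA could imitate a deletion, but the internal control, duplicate reactions and two checked plants per stock address that well. Product carried from one tube into another would create bands where none belong, so it would tend to exclude good markers, and the water blanks should reveal any general contamination. Choosing the cleanest bands introduces no troublesome bias, since clear presence or absence on 2% agarose is just what students need. Independent scoring and the coded repeats should expose any remaining ambiguity.

Yes, go ahead as planned. The three cleanest pairs that amplify only in Chinese Spring can reasonably go into the kit labelled as distal 1AL markers.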